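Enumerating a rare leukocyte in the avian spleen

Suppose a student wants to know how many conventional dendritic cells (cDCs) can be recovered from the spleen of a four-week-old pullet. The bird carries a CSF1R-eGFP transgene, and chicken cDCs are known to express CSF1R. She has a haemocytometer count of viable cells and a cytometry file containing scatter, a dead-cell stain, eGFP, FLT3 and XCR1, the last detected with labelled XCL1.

A reporter and the protein it represents need not agree. In these birds, around one splenic cDC in five is dark or faint for eGFP, although it displays as much CSF1R as its neighbours. Selecting green cells first therefore undercounts. Selecting bright green cells is worse, because even fluorescent cDCs are dimmer than macrophages.

The student should instead take all live singlets from a generous leukocyte gate and display FLT3 against XCR1. Removing dead cells matters because they bind XCL1 nonspecifically. She places the XCR1 boundary with a control lacking only XCL1, and the FLT3 boundary just beneath the distinct bright cluster. Cells above both boundaries are the total cDCs:

cDCs recovered = (FLT3-high XCR1-positive events ÷ live singlet events) × viable cells recovered.

Only then should she describe their eGFP, with a non-transgenic spleen as the negative reference. Both fractions belong in her answer. The dark share is not well established across ages or lines, so she should read it from her own bird instead of assuming it.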